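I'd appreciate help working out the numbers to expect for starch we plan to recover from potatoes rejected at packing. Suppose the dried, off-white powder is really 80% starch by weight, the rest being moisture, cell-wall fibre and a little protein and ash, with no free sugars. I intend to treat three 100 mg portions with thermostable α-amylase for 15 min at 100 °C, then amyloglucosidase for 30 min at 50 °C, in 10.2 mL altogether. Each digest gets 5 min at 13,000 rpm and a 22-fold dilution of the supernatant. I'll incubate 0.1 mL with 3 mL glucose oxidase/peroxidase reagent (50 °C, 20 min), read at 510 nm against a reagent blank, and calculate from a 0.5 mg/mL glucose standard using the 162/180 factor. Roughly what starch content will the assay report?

I'll follow the mass through first. Each 100 mg portion contains 80 mg of starch, which gives 88.9 mg of glucose on complete hydrolysis. In 10.2 mL that is 8.71 mg/mL, and the 22-fold dilution brings it to 0.396 mg/mL. The colour reaction therefore receives about 40 µg of glucose, against 50 µg from 0.1 mL of standard, both comfortably within the usual linear range. I'd expect absorbances of roughly 0.44 and 0.55.

Could haze or colour from the off-white powder add to that? The reagent blank removes the reagent's own background, but not the sample's. However, centrifugation removes most fibre, and the supernatant is diluted 22-fold and then 31-fold, about 680-fold overall. One percentage point of starch corresponds to roughly 0.0055 absorbance, so the clarified digest would need an absorbance near 4 to add even that much. A pale extract will be far below this.

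I also wonder about incomplete digestion, because raw potato granules resist amylase. They gelatinise at roughly 60 to 70 °C, though, so 15 minutes at 100 °C with thermostable enzyme removes that resistance, provided the powder is well dispersed and the enzymes are suitably buffered. A large shortfall would need substantial retrograded starch, as can form after cooking and cooling, and nothing here suggests that history. Potato starch's phosphate groups leave only a very small fraction of the glucose undetected.

Working back, the absorbance ratio of 0.792 times 0.5 mg/mL, times 22, times 10.2 mL, times 162/180 gives 80 mg per portion. I expect the assay to report about 80% starch on the powder as weighed, with roughly 77 to 82% being a reasonable practical range. Correcting for moisture would give a higher, dry-basis figure.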